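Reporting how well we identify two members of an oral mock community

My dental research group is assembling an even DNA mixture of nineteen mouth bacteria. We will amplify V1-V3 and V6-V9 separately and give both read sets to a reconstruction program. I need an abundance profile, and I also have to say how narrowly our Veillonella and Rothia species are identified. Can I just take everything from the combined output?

Take the profile from it, but do two more runs for those two species. In a mock reconstructed from these regions with SMURF, joint analysis lowers average ambiguity and matches or beats each species' worse region. However, roughly 40% of species end up less well resolved than by their better region alone. The combined output will not show whether yours are among them.

The program fits read counts instead of intersecting candidate lists, so more data need not shorten a list. One possible explanation for the losses is that it brings in extra references to account for counts made uneven by PCR bias and sequencing errors.

1. Reconstruct V1-V3 alone, V6-V9 alone and both together. This is the essential step, and it needs no new sequencing. Use the same reads, reference collection and filtering settings, so that only the choice of regions differs.

2. Within each run, merge the reconstructed groups by species.

3. Discard species totaling under 0.1%, and renormalize the rest.

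4. Collect the candidate sequences for your Veillonella species from all of its groups, and scale their weights p to sum to one. Do the same for Rothia.

5. Calculate ambiguity as exp(−Σ p ln p) for each species in each run. Four equally weighted candidates give 4, while one overwhelmingly dominant candidate gives nearly 1. This is an effective number of candidates and does not tell you whether they are correct.

6. Compare each species' joint value with the lower of its two single-region values. Keep the joint list when it ties or is lower. Otherwise, keep both it and the better region's list until independent evidence, such as Sanger sequencing, settles the identity.

For your report, plot all nineteen abundances from the joint run, and add a two-row table giving the V1-V3, V6-V9 and joint ambiguities for Veillonella and Rothia.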